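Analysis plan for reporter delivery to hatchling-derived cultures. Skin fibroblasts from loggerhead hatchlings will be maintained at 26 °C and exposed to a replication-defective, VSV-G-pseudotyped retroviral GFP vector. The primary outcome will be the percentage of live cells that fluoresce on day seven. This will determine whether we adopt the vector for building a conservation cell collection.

Vector performance will be judged from infections carried out at 37 °C. Delivery to these cells is poor at their 26 °C growth temperature, so infecting there could lead us to reject a functional vector. Exposure will last 16 hours at biosafety level 2, followed by fresh medium and culture at 26 °C. We expect roughly a third of cells to be positive. Vector-free wells, both warmed and unwarmed, will set the fluorescence threshold and show recovery. We will adopt the vector if delivery approaches that level and the warmed cells resume dividing.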